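How can something present and working give a blank result? Take CORVET, a yeast protein complex that ties membranes together. Give it artificial vesicles designed for its less fussy relative HOPS, and it seems dead. It needs the signalling lipid PI3P at about a tenth of total lipid, five to ten times the customary share.

Or take tumour cells in blood, identified by staining their cytokeratin. Directly labelled antibodies light up cells rich in that protein, yet miss most cells that have little. A brighter, two-layer stain recovers many of them. In both cases, the easy subject set the strength of the test, and the harder one vanished.

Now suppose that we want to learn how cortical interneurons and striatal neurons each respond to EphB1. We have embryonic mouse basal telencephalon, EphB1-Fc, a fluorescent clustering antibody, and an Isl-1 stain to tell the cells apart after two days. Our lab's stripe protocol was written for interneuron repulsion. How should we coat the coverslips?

The interneurons are our HOPS, or our bright tumour cells, and a protocol written for them promises nothing about their neighbours. Inherit it, and we risk calling striatal neurons indifferent. As with the vesicles, the thing to strengthen is what we supply, since brighter staining won't move a cell.

The amount has to be learned by experiment. EphB1-Fc at 10 µg/mL, with 30 µg/mL antibody, repels interneurons but is too little to stop striatal neurons. At 50 µg/mL, with 80 µg/mL antibody, striatal neurons accumulate and interneurons still keep off. So coat both ways, give each dose an Fc-only control matched in molarity and antibody, and score the two populations separately.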